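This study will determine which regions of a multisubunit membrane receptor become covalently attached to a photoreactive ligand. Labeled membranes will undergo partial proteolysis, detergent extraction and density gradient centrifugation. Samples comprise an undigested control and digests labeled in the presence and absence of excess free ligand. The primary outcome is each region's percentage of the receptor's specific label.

Sampling. Gels will cover every fraction and the pellet, with both label and protein recorded. An unchanged peak position will not count as proof of integrity, because a cleaved receptor may lose a domain with little shift. Sampling only the peak would then omit that domain and overstate the others. The evidence for this is narrow, so it is treated as a possibility.

Assignment. All competable bands will be sequenced. Neither location nor competition distinguishes receptor fragments from other ligand-binding proteins.

Calculation. For each receptor fragment, signal with competitor will be subtracted from signal without, divided by the proportion loaded, and summed over fractions. Precursors will be grouped with their products, and each region expressed as a percentage of the receptor total. If label outside the peak cannot be quantified, results will be reported as percentages of peak label only.

Verification. The total will be compared with label in undigested receptor. A labeled digest of purified receptor will be loaded directly to reveal bands the peak lacks, recognizing that purification may affect labeling and cleavage.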